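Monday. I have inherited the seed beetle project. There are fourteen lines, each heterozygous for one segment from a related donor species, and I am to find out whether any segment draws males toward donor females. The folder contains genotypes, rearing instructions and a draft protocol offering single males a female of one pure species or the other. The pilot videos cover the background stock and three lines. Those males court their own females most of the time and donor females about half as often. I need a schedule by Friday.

My first question is whether these targets can reveal a change caused by one segment. They would fail if males refused donor females outright. Several redundant cues might then be maintaining the refusal, and removing one objection would leave the score at zero. That is when I would breed F1 females as an intermediate target.

But the pilot males court donor females quite often, while still favoring their own. The response can move in either direction, so hybrids would cost me a generation for no clear benefit. I'll keep the draft's two pure species.

First, I'll isolate seeds before the adults emerge, so that I have virgins of known age from both species and all fourteen lines.

Second, if I can get males carrying the whole donor chromosome, I'll check that they favor donor females. That would show that the assay captures the difference I am mapping.

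Third, I'll allocate each line's males equally to the two targets, use each male once, and mix lines across days. About 80 per target should give roughly 80% power for a gap approaching 30 percentage points. That means scheduling 2,240 pairings, plus controls.

Fourth, I'll define courting before scoring begins. Courtship in at least three of 30 minutes is a fly criterion, so I'll check that it makes sense on the beetle videos.

Fifth, I'll subtract each line's own-species courtship fraction from its donor fraction, run Fisher's exact tests, and apply Holm correction. I want positive differences that stand out among the lines. A drop with both targets could just mean listless beetles.

Last, I'll retest any hit. If we can identify a donor pheromone, I'll compare own-species females treated with it against females given solvent alone. Negative regions will stay open, since heterozygous segments can conceal recessive alleles.

I can start isolating seeds tomorrow.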